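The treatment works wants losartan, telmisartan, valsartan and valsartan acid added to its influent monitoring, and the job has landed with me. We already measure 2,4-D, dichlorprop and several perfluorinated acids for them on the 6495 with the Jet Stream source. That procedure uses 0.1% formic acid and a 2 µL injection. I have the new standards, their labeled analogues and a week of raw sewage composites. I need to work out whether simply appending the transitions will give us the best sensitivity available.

The biggest decision here is the additive. Keeping formic acid is tempting, since it suits our old targets and I will be monitoring the drugs as [M+H]+. However, 1 mM ammonium fluoride in its place can make most sartan peaks around ten times larger on this source. Our herbicides and perfluorinated acids would give me no hint of that, as their negative-mode responses should differ by only 20–40%.

First I will make up fluoride eluents and look at the new compounds in both polarities. Then I will run replicates of the whole panel at 8 ng/mL under each condition, checking that this level leaves room for at least a tenfold rise without saturation. I must flush the system well at the switch and open up the retention windows, or the pH change could push a peak out of view.

Each analyte gets its own ratio of average fluoride area to average formic acid area. I should not promise tenfold for all four, because that number reflects just one laboratory's experience with this source design. Whichever compounds change strongly will determine the eluent. I expect to end up with a single fluoride run, with the drugs positive and the existing targets negative.

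Bigger peaks only help if the noise does not grow with them. I will therefore locate the concentration where the weaker transition reaches a signal-to-noise ratio of 10, and also check where the calibration stops being linear.

That leaves the sewage itself. I will load it at neutral pH onto mixed-mode weak anion exchange cartridges, rinse away neutrals and bases with methanol, and collect the acids in ammoniated methanol. My target is 80–120% for 100 × (spiked extract area − unspiked extract area) / solvent standard area. Valsartan acid can still lose about a third of its response after cleanup, so every sample gets the labeled analogues.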